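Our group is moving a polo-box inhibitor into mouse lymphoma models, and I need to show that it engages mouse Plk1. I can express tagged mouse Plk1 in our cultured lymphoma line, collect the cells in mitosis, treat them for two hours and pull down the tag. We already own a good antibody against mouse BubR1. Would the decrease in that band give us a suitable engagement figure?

It could overestimate engagement. BubR1 recovery can drop by a third or more without competition, probably because inhibiting Plk1 weakens its priming kinase, Cdk1.

Instead, quantify the shifted, phosphorylated band of PBIP1/CENP-U, which Plk1 itself primes. Calculate apparent inhibition as 1 − treated/control, using background-corrected signal per unit of bait. Lower the dose if that band fades in lysates.

Repeat with a mouse Plk1 mutant confirmed to resist the inhibitor while binding phosphopeptide. Losses there are indirect or off-target. Findings are inconsistent across labs and may not transfer to mice, so test both partners on it.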